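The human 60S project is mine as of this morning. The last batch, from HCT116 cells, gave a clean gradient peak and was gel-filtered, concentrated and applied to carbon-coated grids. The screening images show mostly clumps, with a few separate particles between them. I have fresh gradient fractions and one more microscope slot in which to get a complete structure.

Simply loading less sample would not undo any damage. Gel filtration removed the sucrose, which free subunits may need to stay dispersed and folded. I will drop the column, dilute the fractions to 12% sucrose, ultrafilter, and dilute to 1.2% only when ready to freeze. Since the optimum is unknown, neighbouring concentrations get grids too. Losing the clumps is only the first check, because peripheral rRNA can suffer even on carbon with a 2 Å core. Gaps there will mean repeating with extra sucrose before I blame flexibility.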